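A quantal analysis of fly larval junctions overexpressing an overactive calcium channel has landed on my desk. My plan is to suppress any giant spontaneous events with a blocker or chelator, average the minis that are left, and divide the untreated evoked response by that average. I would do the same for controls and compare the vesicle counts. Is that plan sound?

When calcium is so low that most stimuli fail, the smallest evoked responses generally represent single vesicles. That gives me a yardstick independent of minis, and I may need one. At junctions like these, minis can stay above one and a half times normal after the giants are gone. Perhaps they still hold several vesicles, which would make my ratio too small.

So I'll superimpose the mutant and control mini distributions first. If they agree, my plan stands.

If the mutant's are larger, I'll record a few junctions per genotype without blockers in 0.14 mM calcium, or 0.1 mM if multiquantal responses persist, and locate the first histogram peak beyond the failures. This isn't a proven improvement, but it tests my divisor.

Should the peak agree with the big minis, I'll keep my ratio. Should none resolve even with about 100 successes at 80% failures, I'll claim no quantal size. Should it be normal and below the mean mini, I'll try it as my divisor at working calcium, with the usual nonlinear summation correction.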